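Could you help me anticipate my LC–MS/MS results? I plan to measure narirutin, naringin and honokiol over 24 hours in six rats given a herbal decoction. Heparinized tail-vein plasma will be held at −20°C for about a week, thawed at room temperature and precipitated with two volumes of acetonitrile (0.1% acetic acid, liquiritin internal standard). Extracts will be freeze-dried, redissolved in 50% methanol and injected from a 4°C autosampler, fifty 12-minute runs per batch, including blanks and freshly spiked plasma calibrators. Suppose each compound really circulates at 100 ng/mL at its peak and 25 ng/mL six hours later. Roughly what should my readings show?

You would expect about 100 ng/mL at the peak and 25 ng/mL six hours later. Plasma calibrators taken through the same extraction account for routine recovery losses, volume changes and most ion suppression, so the curve reads directly in plasma concentration.

The one thing fresh calibrators do not share is the samples' history of freezing, storage and thawing. Any degradation during those steps would make your readings low. To stand out from ordinary assay scatter, though, the loss would need to reach roughly 15% or more, and the chemistry gives little reason to expect that. Narirutin and naringin are fairly robust glycosides whose sugars are removed mainly by gut bacteria, and neither has an ester for rat plasma esterases to attack. Honokiol can oxidize, but this is favoured by heat, alkaline conditions and prolonged exposure. A week at −20°C followed by one ordinary thaw is mild treatment for all three.

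The autosampler wait is similarly modest. Fifty 12-minute runs take ten hours, during which the extracts are at 4°C, largely free of protein and in 50% methanol. The calibrators sit in the same tray. Even a loss of a few percent would only turn 100 and 25 into something like 97 and 24, leaving the shape of the profile intact.

The straightforward expectation holds. Each compound should read close to 100 ng/mL at its peak and 25 ng/mL six hours later, with individual measurements roughly within 85–115 and 21–29 ng/mL at typical assay precision. That fourfold fall corresponds to an apparent half-life of about three hours if the decline is exponential.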